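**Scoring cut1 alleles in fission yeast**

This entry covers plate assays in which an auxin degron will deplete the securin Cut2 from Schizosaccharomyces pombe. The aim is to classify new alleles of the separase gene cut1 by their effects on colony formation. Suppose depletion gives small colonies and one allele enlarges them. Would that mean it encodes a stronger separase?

1. Avoid assuming that depleted cells lack separase function. In W303 budding yeast at 25°C, securin depletion impairs growth through excess separase activity, which is a risk to check in fission yeast.
2. Compare extra wild-type cut1 with empty vector, with and without auxin, to learn what more activity does.
3. Withhold a direction if nothing changes, since the assay is uncalibrated. Rescue would point to too little separase.
4. If extra cut1 hurts only on auxin, more activity is harmful, so classify the helpful allele as probably weaker.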